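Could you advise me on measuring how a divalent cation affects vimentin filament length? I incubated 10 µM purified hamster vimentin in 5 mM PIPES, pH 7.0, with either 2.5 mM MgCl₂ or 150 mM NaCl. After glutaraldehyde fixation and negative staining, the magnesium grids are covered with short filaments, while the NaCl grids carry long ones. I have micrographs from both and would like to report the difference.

The usual approach is to trace filaments in the electron micrographs, and its weakness is that it measures only what stays on the grid. That matters when zinc drives assembly, because vimentin then forms thick bundles that show up by light microscopy while grids hold only scarce, irregular material. Your cation is magnesium, which gives short filaments readily seen by negative staining, and your well-covered grids fit that behaviour. Go ahead with electron microscopy.

1. Keep assembly time, temperature, fixation and staining the same for both salts.
2. Photograph fields chosen by a fixed rule across several grid squares, at a calibrated magnification.
3. Trace the contour of every filament whose ends you can identify. Stitch adjacent images where needed, since discarding filaments that leave the frame biases the result towards short ones.
4. Repeat with independent assembly reactions, and treat each reaction as one replicate.

Report the length distributions and the median for each reaction. Single filaments are too thin for ordinary light microscopy to resolve, so your grids are the right source for this measurement.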